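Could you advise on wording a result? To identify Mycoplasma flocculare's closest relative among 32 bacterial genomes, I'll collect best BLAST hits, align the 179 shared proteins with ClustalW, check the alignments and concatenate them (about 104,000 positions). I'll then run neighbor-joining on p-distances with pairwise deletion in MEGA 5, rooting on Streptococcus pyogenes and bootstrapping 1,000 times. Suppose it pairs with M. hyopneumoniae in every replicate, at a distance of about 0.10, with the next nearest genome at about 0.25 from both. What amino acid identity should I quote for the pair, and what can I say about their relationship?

A p-distance is the uncorrected fraction of compared positions that differ, so 0.10 converts directly to 90% identity. What needs examining is which positions survive the processing.

The BLAST step does more than collect sequences, because requiring proteins to be shared across 32 genomes selects a conserved core. Variable surface proteins and lineage-specific genes are largely excluded. Pairwise deletion then removes positions where either member of the pair has a gap, and concatenation gives longer proteins more weight. The figure therefore describes aligned core residues, probably fewer than the full 104,000 columns, and is likely to exceed identity across all of the pair's orthologs. This affects the wording but leaves the calculation valid.

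Best hits can also introduce paralogs, and ClustalW can force unrelated segments into alignment. At 90% identity, however, alignment is usually unambiguous, and a few wrong proteins among 179 checked alignments could hardly create a gap of 0.15, equivalent to well over ten thousand residues.

Finally, uncorrected distances compress deep divergences, and neighbor-joining can be misled by unequal rates or composition, even with full bootstrap support. That deserves caution for deep branches, especially with a distant root such as Streptococcus. It is unlikely to disturb a close pair separated so clearly from everything else. A simple Poisson correction changes the distances to about 0.11 and 0.29, widening the gap.

Suitable wording would be: "M. flocculare and M. hyopneumoniae share approximately 90% amino acid identity across a concatenated alignment of 179 shared proteins, excluding gapped positions pairwise, compared with approximately 75% between either species and the next nearest genome. They form a sister pair with 100% bootstrap support, making M. hyopneumoniae the closest relative of M. flocculare among the 32 genomes analysed."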